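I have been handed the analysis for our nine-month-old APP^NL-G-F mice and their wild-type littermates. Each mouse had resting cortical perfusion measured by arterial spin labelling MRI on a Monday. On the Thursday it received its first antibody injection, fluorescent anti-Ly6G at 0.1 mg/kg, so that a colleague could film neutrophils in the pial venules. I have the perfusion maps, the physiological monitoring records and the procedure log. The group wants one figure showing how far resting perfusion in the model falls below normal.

The anti-Ly6G makes me pause. Even a labelling dose that leaves neutrophil numbers intact can raise cerebral blood flow in amyloid mice, probably by weakening the adhesion of cells lodged in capillaries. Wild-types have few stalls to release, so a deficit measured after labelling can come out too small despite identical dosing. The low-dose evidence is thin and results differ between labs, so anyone measuring flow after labelling should check it with recordings before and after injection in both genotypes.

For that to matter here, the antibody would have to be in the animal during the scan. The scans were on Monday, and the first injection was on Thursday. These maps show untreated perfusion, and the ordinary comparison is the right one.

My plan is as follows.

1. I will check the maps for motion and the monitoring records for unstable breathing or temperature, applying the same exclusion rules to every mouse while blind to genotype.
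2. I will draw the same anatomical region of cortex on each map and average within it, giving one perfusion value per mouse.
3. I will calculate the fractional deficit as 1 − (mean model perfusion / mean wild-type perfusion).
4. I will compare the groups with Welch's t-test and obtain a 95% confidence interval for the deficit by resampling mice within each genotype.
5. I will plot every animal alongside the group means and report the result as the model's resting perfusion deficit at nine months.

The methods paragraph will give the order of the procedures. This figure needs no correction and no extra animals, so I can start on the maps today.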